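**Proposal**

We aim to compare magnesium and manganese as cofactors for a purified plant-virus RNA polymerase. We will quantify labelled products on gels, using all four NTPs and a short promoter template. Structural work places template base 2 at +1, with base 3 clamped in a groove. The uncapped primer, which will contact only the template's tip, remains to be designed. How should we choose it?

**Review**

Your design will decide a contest for a place that holds one occupant. In such contests, a useful participant can disappear merely because a stronger one is present. Thus, adding doubtful sequences to a peptide database can reduce correct identifications, because impostors win the true peptides' spectra.

Here the place is +1, and the contestants are the primer's end and the nucleotide matching base 2. A primer reaching for clamped base 3 may lose, making both metals look ineffective. That is only a suspicion for your enzyme. In tilapia lake virus polymerase, however, such a primer works weakly until that nucleotide is added, then fails, probably through competition, with no detectable unprimed synthesis.

Begin with two matches, ending opposite +1, and add none for stability. Validate with each metal, first omitting the +1 nucleotide if extension remains possible, then restoring it, then supplying all four. The band should persist. If every lane is blank, use a dinucleotide complementary to the first two template bases to distinguish failed initiation from inactive enzyme.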